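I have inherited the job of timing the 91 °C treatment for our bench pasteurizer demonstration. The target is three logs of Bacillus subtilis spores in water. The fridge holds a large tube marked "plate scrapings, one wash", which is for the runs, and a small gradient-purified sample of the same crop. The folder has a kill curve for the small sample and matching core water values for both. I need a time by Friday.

My first thought was to borrow that curve, but I would be wrong to treat these tubes as interchangeable. Barely washed spores, especially off plates, last longer in hot water than purified ones, even with identical core water. The borrowed time would probably be too short.

I will sample the one-wash stock over time at 91 °C, plot the log10 surviving fraction, and find where it crosses −3. Then I will add warm-up and a batch margin, and confirm with that stock at the pasteurizer's coldest spot. Any change in washing means a new curve.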